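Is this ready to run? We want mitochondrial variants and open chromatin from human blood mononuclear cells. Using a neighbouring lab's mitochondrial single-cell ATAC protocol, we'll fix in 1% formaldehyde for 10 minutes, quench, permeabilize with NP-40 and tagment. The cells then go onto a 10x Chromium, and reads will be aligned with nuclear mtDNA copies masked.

Best answer: With any borrowed fixation, check which chemistry comes afterwards, since crosslinked DNA may amplify well in one system and badly in another. This very recipe disappoints on the DNBelab C4, possibly because the crosslinks hamper PCR after encapsulation. People using that instrument should fix in cold absolute methanol, which gives about four times the mitochondrial share.

That trouble arises when the recipe leaves the platform it was developed on. You're loading a Chromium, where formaldehyde is the established fixative for this assay, and methanol's advantage on C4 is no evidence of an advantage there. Your plan is ready, so keep the formaldehyde and run it.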